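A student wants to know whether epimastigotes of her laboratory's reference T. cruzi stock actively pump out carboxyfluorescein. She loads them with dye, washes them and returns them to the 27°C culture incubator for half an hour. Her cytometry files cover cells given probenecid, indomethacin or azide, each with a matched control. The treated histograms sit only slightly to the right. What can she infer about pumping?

An inhibitor can preserve only the dye that control cells would have lost. Assuming equal loading and first-order loss, fluorescence follows F = F₀exp(−kt). Blocking a fraction b of export gives treated/control = exp(bkt). When k is small, even strong inhibition leaves this ratio near one, so her overlap cannot exclude pumping.

Warming widens the separation, probably by raising k. She should therefore load and chase for 30 minutes each at 37°C, keeping a parallel 27°C set. Suitable treatments are about 7.5 mM probenecid, 600 µM indomethacin, or an hour beforehand in 40 mM azide in glucose-free PBS.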